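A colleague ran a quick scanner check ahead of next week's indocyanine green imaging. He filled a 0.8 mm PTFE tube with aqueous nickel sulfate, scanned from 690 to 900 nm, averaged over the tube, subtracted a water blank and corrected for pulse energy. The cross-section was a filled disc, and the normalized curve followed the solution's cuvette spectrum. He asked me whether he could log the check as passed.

He can. When I review a spectrum taken in narrow tubing, I ask whether the container could have altered the absorber. That happens with indocyanine green in water, which adsorbs to PTFE and appears to aggregate on it. The image then becomes a ring, the two bands draw closer in height, and the peak moves toward the red even though the instrument is working properly.

His tube, however, held nickel sulfate. This salt is stable and stays in solution, so there is no layer of dye on the wall to distort the measurement. The filled disc is what I would expect from an evenly distributed absorber. Next week's dye played no part in this scan.

The ordinary reading therefore stands. Averaging over the tube, removing the blank and correcting for pulse energy were appropriate, and the cuvette curve was an independent comparison because he did not use it to calibrate. I told him to save the overlay with the acquisition settings, record a pass for the range scanned, and keep his booking.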